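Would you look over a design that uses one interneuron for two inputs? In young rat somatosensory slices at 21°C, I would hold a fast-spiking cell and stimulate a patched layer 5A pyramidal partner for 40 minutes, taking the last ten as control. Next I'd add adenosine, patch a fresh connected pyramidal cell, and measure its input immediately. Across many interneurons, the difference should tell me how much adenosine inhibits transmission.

Your fresh inputs would average roughly half the control size even without adenosine. These rat layer 5A connections nearly double over 20–30 minutes as the recorded pyramidal cell releases more transmitter, and each new pyramidal cell restarts the process. Layer 2/3 connections generally lack this rise.

Compare inputs at equal times from their own presynaptic break-in, after equal stimulation, and run the sequence without drug to see the growth. Log each input's first ten minutes separately. To measure inhibition, stimulate one pair for half an hour, verify 50–100 stable sweeps, and apply adenosine to that same pair.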